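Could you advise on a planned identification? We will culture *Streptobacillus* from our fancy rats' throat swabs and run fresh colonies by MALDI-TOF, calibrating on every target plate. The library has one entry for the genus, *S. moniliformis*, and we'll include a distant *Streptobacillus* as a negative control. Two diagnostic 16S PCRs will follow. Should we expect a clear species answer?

Instrument drift is what most people would ask about, but your calibration covers it. I'd look at the control, because excluding something very different says little about excluding something similar. Immunologists run into this with CD14, which separates monocytes from T cells well in blood but appears on both in liver. Your control will probably fail nicely, and you could then confidently misname a closer relative, even from a rat.

A sister species with around 89% genome identity can reach 2.0 and amplify in both PCRs, so expect to establish only the genus. How often is unknown, and labs disagree, so check yours. Report "*Streptobacillus* sp.", with the presumptive species in the notes. Upgrade the name if a *groEL*, *recA* and *gyrB* tree puts it among the type strain and confirmed isolates, using the 95–96% average nucleotide identity boundary for doubtful cases.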